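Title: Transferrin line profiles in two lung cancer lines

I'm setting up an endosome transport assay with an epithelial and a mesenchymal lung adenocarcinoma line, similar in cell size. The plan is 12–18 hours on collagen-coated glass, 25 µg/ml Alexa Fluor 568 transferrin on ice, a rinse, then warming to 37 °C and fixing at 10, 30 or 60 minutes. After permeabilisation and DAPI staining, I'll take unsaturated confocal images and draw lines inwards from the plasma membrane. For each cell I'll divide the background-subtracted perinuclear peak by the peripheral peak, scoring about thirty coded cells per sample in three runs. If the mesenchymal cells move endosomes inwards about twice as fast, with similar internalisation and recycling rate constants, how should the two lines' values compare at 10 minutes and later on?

Our number compares the dye concentration at two places in one cell. Binding on ice and rinsing gives us a single pulse, which enters peripheral endosomes, moves inwards and eventually leaves by recycling. The dye stays on the transferrin, so it leaves too.

Suppose one line has twice as many receptors and binds twice as much. Both peaks double, and the factor cancels when we divide. With background subtracted and no saturation, loading matters only if a peak approaches the noise, which is unlikely at 10 minutes.

Peak height also responds to packing, so a compact recycling compartment gives a taller peak than a diffuse one holding the same cargo. Similar cell size removes the obvious difference in travel distance, and nothing here suggests a packing difference large enough to reverse the comparison. If transport were equally fast, we would expect similar time courses, with any packing difference appearing as a persistent offset.

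Timing matters more. Internalisation takes a few minutes, so at 10 minutes we catch cargo in transit, when faster movement both raises the numerator and lowers the denominator. By 30 minutes the slower cells have also delivered most of their remaining label. Meanwhile, recycling removes it with a half-time of roughly 10–20 minutes, leaving perhaps a tenth or less at an hour. We are then dividing by a peripheral peak close to background.

We should therefore see a clearly higher ratio in the mesenchymal cells at 10 minutes, though not necessarily twice as high. By 30 minutes both lines should look mainly perinuclear, and the distinction should be less clear as the epithelial cells catch up, although the mesenchymal ratio may remain higher. At 60 minutes both should be dim, with noisy ratios that say little about speed. The 10-minute comparison is the one to rely on.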